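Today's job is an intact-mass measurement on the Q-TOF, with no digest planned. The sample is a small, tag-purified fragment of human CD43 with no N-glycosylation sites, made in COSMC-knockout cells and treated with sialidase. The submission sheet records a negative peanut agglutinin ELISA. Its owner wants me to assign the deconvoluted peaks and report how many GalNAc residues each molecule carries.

I could fit a simple ladder spaced by 203.0794 Da, but that assumes every glycan is Tn. Losing COSMC removes a chaperone while sparing the gene for the core 1 synthase. Minor Gal-GalNAc can survive and register by MS even when the lectin assay is blank, so that ladder could exaggerate homogeneity.

I will fit this instead:

Mass = protein mass + a × 203.0794 + b × 365.1322.

Here a counts Tn, b counts Hex1HexNAc1, and a + b gives the GalNAc total. These are monoisotopic values, so I must switch to average masses if the deconvolution reports those.

Some labs see residual core 1 and others do not, which means checking whether b ever exceeds zero. I will look about 162 Da above each all-Tn peak. An extra hexose alone does not prove the structure, so any such peak warrants a digest, searched with both modifications and checked for m/z 366.140 and electron-transfer localization. Peak heights will give only approximate proportions.

If the owner needs core 1 excluded, I will recommend remaking the fragment in a knockout of the synthase, C1GALT1, and measuring again.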